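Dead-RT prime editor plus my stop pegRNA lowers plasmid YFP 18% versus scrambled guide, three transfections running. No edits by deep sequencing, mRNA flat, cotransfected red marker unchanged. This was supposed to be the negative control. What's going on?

Most likely your control is working, and showing the background from targeting alone. With the RT dead, the editor still binds and nicks the plasmid, whereas with the scrambled guide it does neither. That can modestly lower reporter protein with no edit and no fall in mRNA, and it needn't affect an untargeted red marker. The mechanism is unknown.

Keep this control for each pegRNA, because it shows that YFP loss overstates editing. Loss due to editing is roughly 1 − P/K, where P and K are YFP/red with the active and dead-RT editors. That assumes equal background from both, effects that multiply and fully dark edited copies, so quote efficiency from sequencing.

The pegRNA itself might also reduce translation, since either its spacer or its extension can pair with the YFP message, depending on the strand targeted. If you need to narrow down the cause, one transfection should help:

- Try the pegRNA without editor. A drop implicates the RNA itself or its plasmid prep, so try a fresh prep, then a shorter extension or another site.
- Pair the dead-RT editor with an ordinary sgRNA carrying the same spacer. A drop means targeting is enough, while recovery implicates the extension.
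- Pair that sgRNA with dCas9. A similar drop means binding suffices, while recovery points to nicking. For binding, try a guide on the opposite strand.

A small fall in transcription is also possible, since 18% is only about 0.3 qPCR cycles and plasmid carryover can hide it. To check, use thorough DNase treatment and no-RT controls, ideally with digital PCR.

If the background gets in your way, use an integrated reporter read after the editor has diluted out, or one that gains fluorescence on editing.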